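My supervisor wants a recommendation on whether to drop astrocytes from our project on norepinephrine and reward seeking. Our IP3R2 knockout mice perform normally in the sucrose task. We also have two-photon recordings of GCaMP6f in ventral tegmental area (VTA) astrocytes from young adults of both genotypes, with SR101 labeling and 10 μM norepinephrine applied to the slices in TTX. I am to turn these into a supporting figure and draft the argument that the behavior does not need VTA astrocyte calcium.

That argument only works if the deletion removed the signal. In the VTA, most knockout somata may keep a prolonged rise, reaching roughly a third of the wild-type height and half the area. That remainder might be enough to support behavior, so I need to measure it.

My first job is to see whether our wild types respond. This dose can recruit almost every soma, yet labs get conflicting results without a known cause. If ours are flat, I'll run hippocampal slices as a positive control and hold off interpreting the knockouts.

I'll pick expressing, SR101-positive somata at 820 nm, where brightness is independent of calcium. From the 920 nm baselines and three-minute application, I'll compute (F − F0)/F0. F0 must come from before the drug, because a sliding estimate could erase the very signal I'm looking for.

For each slice, onset will be when the whole field passes its baseline mean plus two standard deviations. Within the next minute, I'll count somata passing their own mean plus four. Those counts may barely differ, so the figure will center on maximum amplitude, area under the curve and example traces. I'll skip frequency, since plateaus have no cleanly separable peaks.

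If a knockout response remains, I can test its source in fresh slices. I'll apply norepinephrine, start 50 μM cyclopiazonic acid immediately afterward during washout, and reapply. Comparing the second-to-first response ratio with blocker-free slices will show whether it needs stored calcium.

The evidence for this residual response is narrow, and bath application may not reflect natural release, so our own traces have to settle what I say about our slices. Either way, normal sucrose seeking alone cannot rule these cells out. I'll recommend keeping the aim and testing it more directly with astrocyte-specific α1 receptor knockdown in the VTA, after checking that 10 μM prazosin nearly abolishes our wild-type response.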